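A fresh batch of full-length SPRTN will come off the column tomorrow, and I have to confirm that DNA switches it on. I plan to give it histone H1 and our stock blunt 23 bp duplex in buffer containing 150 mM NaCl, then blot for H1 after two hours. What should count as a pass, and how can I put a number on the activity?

The pass criterion follows from what each H1 molecule becomes.

1. Start with the reaction. Activated by a short blunt duplex, SPRTN splits C-terminally labelled H1 into a large remainder and a terminal peptide of around 2 kDa. A good batch therefore need not produce a ladder of fragments.

2. Consider what a blot measures. An antibody that recognises the remainder sees both cut and uncut protein. Should the two run together, their sum could stay constant during digestion and you might discard active enzyme. This is a possibility that has yet to be demonstrated.

3. Now place the signal on the piece that leaves. With a dye at the C-terminal tip, each clip takes one dye out of the full-length band and puts one in the peptide band. Prepare this substrate with Cy5 on an engineered terminal cysteine, using size exclusion and buffer exchange to remove unattached dye.

4. Generate the products at 30°C in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP, with 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM purified duplex. Withdraw samples from zero to two hours. Run no-DNA and inactive-enzyme controls, plus a duplex with a 3-nucleotide overhang as a faster activator.

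5. The peptide can only be counted if it stays in the gel. Try Tris-Tricine first, leave the front on, and record fluorescence along the full lane before any staining.

6. Define F(t) as full-length fluorescence divided by its time-zero value. A portion P persists at the plateau, while the other portion, 1 − P, decays with rate constant k. Adding them gives F(t) = P + (1 − P)exp(−kt), which you fit to the data.

7. If neither duplex yields product, troubleshoot the enzyme and the gel. If peptide accumulates above the controls with your stock duplex, pass the batch, even with no other fragment present, and record k and P.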